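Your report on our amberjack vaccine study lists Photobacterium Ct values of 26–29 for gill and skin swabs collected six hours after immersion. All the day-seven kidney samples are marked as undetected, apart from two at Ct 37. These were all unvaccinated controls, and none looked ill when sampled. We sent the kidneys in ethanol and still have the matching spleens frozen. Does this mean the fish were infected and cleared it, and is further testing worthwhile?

Not necessarily. The results show that Photobacterium DNA was on the fish at six hours, but they don't demonstrate infection followed by clearance. My best bet is surface exposure with little or no systemic infection. Swabs that early can give Ct 26 to 29 from residual bath bacteria, alive or dead, and with no samples in between we can't distinguish a brief infection from one that never started.

The two kidneys at Ct 37 are inconclusive, since trace infection, carryover and nonspecific signal can all look like that. Ethanol is suitable for PCR, so it is unlikely to explain the negatives.

One small round of further testing is worthwhile:

1. Have the two kidneys re-extracted and run in triplicate with extraction blanks. Include a host gene and an inhibition check on these and several negatives, if not already done.
2. Send the spleens on dry ice, ideally all of them, or at least those two plus six to ten others and any from unexposed fish. Spleen is a good target for this organism. Request qPCR, because a negative culture after freezing means little.

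Repeatable signal in both organs of the same fish would support low-level infection, though not prove the bacteria were alive. If the spleens are negative, I'd stop and report no convincing evidence of systemic infection at day seven.

Either way, unless the remaining controls became ill later, this challenge looks too mild to measure protection. Before repeating it, run a small pilot in unvaccinated fish, confirm the bath dose by plate count, and sample about five fish on each of days one, three and seven for fresh kidney and spleen culture plus qPCR. Watch a separate group for two to three weeks to catch late disease.

If this was a brief bath in subsp. piscicida, a higher dose alone may not help, because it appears to cross intact skin and mucus poorly. To check whether that holds for your fish, compare intact fish with some given a 1 to 2 mm tail cut under anaesthetic just before immersion, if your approval allows.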